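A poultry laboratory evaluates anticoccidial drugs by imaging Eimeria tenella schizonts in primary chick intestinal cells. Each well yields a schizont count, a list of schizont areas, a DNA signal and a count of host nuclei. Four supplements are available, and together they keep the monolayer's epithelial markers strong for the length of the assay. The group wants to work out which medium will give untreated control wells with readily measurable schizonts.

Start with how the measurements arise. A count is approximately the number of sporozoites added, multiplied by the fraction that invade and the fraction that then survive to be seen. Area reflects growth after invasion. A supplement can therefore change one readout without changing the other.

Each process depends on the host cell's overall state, of which epithelial markers report only a small part. Ranking media by those markers need not rank them by parasite development.

Now let Y be the logarithm of the chosen readout. Supplement A has the effect a = Y(A) − Y(base), and B has the effect b. Together they give:

Y(AB) = Y(base) + a + b + I.

The interaction I arises because signaling pathways affect one another. Neither single-supplement well contains any information about it, and it can be negative enough to cancel both gains. The mixture must therefore be measured, and it is worth keeping only when:

Y(mixture) > max[Y(base), Y(best single ingredient)].

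The procedure follows from this inequality.

1. Choose the parasite endpoint and the simplest base that sustains the cells.
2. Add each supplement alone, with equal solvent and identical feeding before and after inoculation.
3. Image late enough for growth differences to appear. Score number, area and DNA separately, and use host nuclei to exclude cell loss.
4. Run any proposed mixture beside the base and its best ingredient, sharing one cell preparation and sporozoite batch.
5. Measure about 100 schizonts per well, compare medians over at least three independent experiments, and apply the inequality.

This concern is real for Plasmodium falciparum. A five-compound cocktail that maintains hepatocyte differentiation supports its schizonts poorly despite containing three individually helpful compounds, for reasons still unresolved. Those particular drug effects cannot be assumed for Eimeria, and step 4 will show whether this laboratory's blend has a similar problem.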